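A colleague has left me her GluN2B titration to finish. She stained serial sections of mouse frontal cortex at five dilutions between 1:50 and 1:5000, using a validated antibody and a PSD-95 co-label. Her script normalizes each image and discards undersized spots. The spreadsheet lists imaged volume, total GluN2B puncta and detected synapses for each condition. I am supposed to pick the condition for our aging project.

I'm tempted to divide synapses by puncta and take the winner. But that fraction mainly helps compare antibodies. With her kind of detection, dilution removes synaptic and stray puncta about equally, so 1:5000 could look just as specific while finding only a half to an eighth as many synapses. I'll divide synapses by volume instead and choose a dilution from before that density drops, giving ground only for a much better fraction. Since a flat fraction isn't firmly established for every antibody, I'll check her numbers for it without chasing little bumps.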